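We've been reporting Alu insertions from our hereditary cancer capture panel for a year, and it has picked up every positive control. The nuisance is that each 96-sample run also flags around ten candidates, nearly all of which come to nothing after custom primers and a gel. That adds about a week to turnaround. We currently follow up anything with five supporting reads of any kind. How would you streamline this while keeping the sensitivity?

I would replace the five-read rule with triage by evidence type. Prioritise candidates with at least two independent split reads sharing a breakpoint, with clipped sequence matching Alu or a poly(A) tail. A target site duplication strengthens the case, but don't require both junctions, since capture can miss one.

Use your year of results to flag recurrent, PCR-negative artefacts, exempting known pathogenic founder insertions. Also flag pair-only calls within one fragment length of a reference Alu, which ordinary pairs can reach, and any call within about 200 bp of a 7SLRNA annotation, whose sequence resembles Alu. Review the remainder in IGV, dropping calls explained by reference Alus or homopolymers. Pair-only calls, even flagged ones, still deserve PCR when they cluster convincingly near an exon.

Before switching, replay all confirmed positives, including downsampled versions at your minimum reportable depth, and run both rules together for a few batches. Stocking primers for recurrent real insertions will shorten the remaining follow-up.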